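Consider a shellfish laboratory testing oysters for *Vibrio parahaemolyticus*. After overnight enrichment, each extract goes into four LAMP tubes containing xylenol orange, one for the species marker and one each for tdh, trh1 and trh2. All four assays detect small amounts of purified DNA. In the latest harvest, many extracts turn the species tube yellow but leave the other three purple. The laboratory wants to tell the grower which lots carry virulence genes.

Most analysts would check the positive controls and then record the purple tubes as negative. However, yellow appears only when amplification drives the pH from about 8.5 to below 6.7, and a weak reaction can make product without getting there. This may affect just one primer set, and only in food extracts. Strong controls, a yellow species tube and good limits on purified DNA therefore cannot exclude it.

The essential step is to test every target in oyster itself.

1. Spike replicate portions of target-free oyster with tenfold dilutions from 1 to 10,000 CFU, then enrich and extract normally.
2. Record the colours and run those same reactions on a gel, opening them away from the setup area. Test the same extracts by qPCR or buffered LAMP.
3. Flag any target whose limit is worse by colour. A ladder from a purple tube indicates a failed readout, whereas detection only by the independent assay suggests poorer amplification. Watch slow primer sets closely.
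4. For flagged targets, try longer incubation, such as 90 minutes instead of 75, and titrate the dye over 0.03–0.12 mM on weak positives, which excess dye can obscure. Validate any change and recheck negative controls.
5. On unspiked samples, calculate sensitivity as the number positive by both colour and qPCR divided by all qPCR positives. Give a confidence interval, since a nonsignificant difference among few positives does not establish equivalence.

For the present species-positive lots, retest each purple target that is flagged or unvalidated, preferably by qPCR or buffered LAMP, since a blank gel is less conclusive. Otherwise, report "not detected by colour, unconfirmed".

Evidence on the size of this loss is limited, so let your own spiked series decide. Targets that match the reference in oyster need no routine confirmation.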